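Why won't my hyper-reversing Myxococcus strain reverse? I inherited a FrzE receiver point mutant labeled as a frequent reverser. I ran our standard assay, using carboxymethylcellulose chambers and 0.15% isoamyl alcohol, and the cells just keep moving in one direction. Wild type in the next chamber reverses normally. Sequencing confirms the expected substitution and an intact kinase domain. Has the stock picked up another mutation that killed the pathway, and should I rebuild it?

Try less alcohol before rebuilding anything. Your strain may be behaving exactly as it should. The receiver domain is a brake, and losing it gives frequent reversals only under mild stimulation. At a dose that saturates wild type, these mutants nearly stop reversing, probably because they have too much signal. Your standard assay cannot distinguish that from a dead pathway.

Start with a dose series for your stock, wild type and a kinase null. Include zero and 0.03%, several closely spaced doses around 0.075%, and enough higher doses to establish the wild-type plateau. A dead pathway should stay near the null throughout. A missing brake should put the strain above wild type at first and below it later. Plot the points without forcing a plateau, and compare strains on either side of your own crossover, since effective doses vary between setups.

Score those movies carefully. Pilus-driven cells slip backward in ways that resemble reversals, which matters when real events are scarce. Use fluorescent FrzS, take a frame about every 15 seconds, and follow each cell for 10 minutes or longer. The rate is the number of direction changes with a pole switch divided by the time tracked.

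Next, test the explanation by deleting frzZ, which encodes a nonessential amplifier, in both your stock and wild type. Removing an amplifier should not help cells that are short of signal. If signal is excessive, however, high-dose reversals should come back to about the moderate rate of the frzZ single mutant. At very low doses, expect the double mutant to resemble your receiver mutant.

Last, rule out alcohol toxicity with a hyperactive FrzCD receptor. In alcohol-free chambers, it should cause frequent reversals alone and far fewer when combined with your allele.

How excess signal would stop switching is unresolved, but a crossover plus rescue would give you good reason to keep the stock.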